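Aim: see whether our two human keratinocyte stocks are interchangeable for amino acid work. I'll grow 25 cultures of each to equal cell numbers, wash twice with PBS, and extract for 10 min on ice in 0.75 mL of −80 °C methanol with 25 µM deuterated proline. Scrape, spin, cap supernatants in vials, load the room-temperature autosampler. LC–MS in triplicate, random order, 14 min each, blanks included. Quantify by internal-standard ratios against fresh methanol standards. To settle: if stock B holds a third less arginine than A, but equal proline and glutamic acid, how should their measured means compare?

With equal cell numbers and identical extraction, B should read about two-thirds of A for arginine and match it for proline and glutamic acid.

The wait in the autosampler could in principle distort this. Fifty extracts injected three times at 14 min take 35 hours, plus blanks and standards, so is there time for evaporation or decay? Capped vials lose little methanol, and any loss concentrates analyte and deuterated proline together, leaving the ratio unchanged. Methanol extraction and spinning remove or inactivate most enzymes, and these three amino acids are chemically stable over a day or two in unacidified methanol. Random order also gives both stocks about the same average wait, so slight drift would add scatter without creating or erasing a 33% gap.

The expectation holds. Mean B/A should be about 0.67 for arginine and 1.0 for proline and glutamic acid. With injections averaged to give 25 values per stock, the difference should be clear at ordinary culture variability, and the stocks would not be interchangeable where arginine matters.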